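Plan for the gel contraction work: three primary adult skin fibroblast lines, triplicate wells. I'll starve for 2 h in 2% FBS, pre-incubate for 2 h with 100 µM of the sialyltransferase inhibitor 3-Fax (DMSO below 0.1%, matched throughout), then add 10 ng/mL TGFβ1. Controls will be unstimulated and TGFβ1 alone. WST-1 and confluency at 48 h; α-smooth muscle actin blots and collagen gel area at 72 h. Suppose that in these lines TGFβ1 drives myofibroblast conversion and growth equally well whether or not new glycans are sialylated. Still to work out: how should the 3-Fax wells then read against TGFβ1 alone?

Toxicity could lower every readout regardless of sialylation, but 100 µM is an ordinary working concentration of 3-Fax that cultured cells generally tolerate for days. DMSO is low and matched, and appreciable cell loss would show in WST-1 and confluency, so I have no reason to predict a toxic drop. The inhibitor should reduce sialylation of new glycans, which on this assumption the response does not need.

The 3-Fax wells should therefore match TGFβ1 alone within replicate scatter in all three lines: similar WST-1 and confluency at 48 h, and at 72 h the same rise in α-smooth muscle actin and the same gel shrinkage relative to unstimulated controls.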